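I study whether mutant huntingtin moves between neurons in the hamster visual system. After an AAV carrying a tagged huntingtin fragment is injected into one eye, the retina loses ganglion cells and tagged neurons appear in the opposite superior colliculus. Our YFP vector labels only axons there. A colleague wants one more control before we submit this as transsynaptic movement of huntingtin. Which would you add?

The usual first choice is a larger dose of YFP vector, but another negative would add no support for huntingtin movement. YFP leaves the optic projection healthy. Your construct destroys it, making vector escape from disintegrating terminals a prime candidate for the collicular labeling.

Instead, put YFP vector and the damaging huntingtin dose into the same eye. Compare this with YFP alone at the same total particle number, using one capsid, promoter and endpoint. Also run huntingtin alone at damaging and harmless doses. Verify each by ganglion cell survival, 100 × injected eye ÷ fellow eye, and by tracing retinal terminals.

Yellow collicular neurons that appear only after degeneration mean the spread is nonspecific. Huntingtin without YFP, despite cell loss and sensitive detection, favors protein movement.

Because vector escape is inferred and YFP protein might also leak, probe sections for transgene RNA and isolated collicular neurons for vector DNA. Until then, your manuscript should say that either protein or vector may have crossed.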